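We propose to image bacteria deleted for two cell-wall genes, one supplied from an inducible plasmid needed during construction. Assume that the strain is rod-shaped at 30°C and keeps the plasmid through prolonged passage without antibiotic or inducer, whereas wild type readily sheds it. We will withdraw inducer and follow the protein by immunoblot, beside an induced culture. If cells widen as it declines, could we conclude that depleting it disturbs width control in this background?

Yes. A plan that retains a construction aid does invite the question of whether the finished strain needs it. Viable mutants sometimes escape recovery, and keeping a dispensable, leaky copy then blurs a phenotype that could have been measured in a clean null.

That objection applies when difficulty in construction is the only evidence of dependence. Your strain also holds on to the plasmid under conditions that let the control lose it, which is just when depletion becomes the appropriate method. You already intend to measure the remaining protein, and your claim concerns its decline. Proceed with the imaging as proposed, and describe the cells as depleted.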